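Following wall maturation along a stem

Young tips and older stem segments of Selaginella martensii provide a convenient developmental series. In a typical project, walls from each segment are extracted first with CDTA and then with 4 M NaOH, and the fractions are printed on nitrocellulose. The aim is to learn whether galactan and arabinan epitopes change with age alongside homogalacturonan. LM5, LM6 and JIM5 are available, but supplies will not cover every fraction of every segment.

In Selaginella and spikemoss material generally, the alkali fraction has first claim on every pectin antibody. CDTA, the usual pectin solvent, releases these epitopes poorly, so an age series built on it may show little but background.

Begin by assigning LM5, LM6 and JIM5 to all the NaOH prints. It is tempting to withhold JIM5 because its preferred target carries methyl esters, but homogalacturonan extracted in 4 M NaOH can still bind it. This behavior varies between laboratories, and a parallel LM19 print will expose unesterified homogalacturonan that JIM5 overlooks.

Next, probe CDTA prints from representative young and old segments, as knowledge of individual species and tissues is limited. Select spots below saturation that correspond to equal amounts of starting wall, and compute for each antibody:

Alkali share = NaOH signal / (CDTA signal + NaOH signal).

Retain CDTA unless its contribution is negligible throughout. The share describes signal distribution and gives neither polymer mass nor native esterification. If older stems appear depleted, immunolabel sections and measure sugars in the walls, extracts and residue, because their pectin may have resisted both solvents.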